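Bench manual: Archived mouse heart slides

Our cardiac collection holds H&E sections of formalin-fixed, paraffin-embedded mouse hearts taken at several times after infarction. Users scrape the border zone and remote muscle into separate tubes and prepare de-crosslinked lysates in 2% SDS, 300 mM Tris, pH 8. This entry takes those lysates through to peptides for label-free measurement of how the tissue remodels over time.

Purify the protein on SP3 beads first, and reduce and alkylate afterward. Treating H&E lysate directly may lose most of the peptides, up to about 80%, probably through interference from eosin.

1. Combine cleared lysate with a tenfold mass of beads over protein and 2.5 volumes of acetonitrile. Shake for 10 minutes to immobilize the protein.
2. Remove the liquid, then wash with 70% ethanol twice and acetonitrile once. Contaminants must leave now, because washing after alkylation is no dependable cure.
3. Take up the beads in 80 µL of 50 mM ammonium bicarbonate. Open disulfides with 10 mM DTT (45 minutes, 50 °C), cool, and block them from re-forming with 20 mM iodoacetamide (45 minutes, 22 °C, dark).
4. Add trypsin at 1:50 overnight at 37 °C, then again for four hours. Clean the peptides, as some SDS persists.

This benefit has been shown only in human brain. Before using irreplaceable slides, run both orders on matched sections from several spare hearts. By fluorometric peptide assay, stained tissue purified first should roughly equal unstained tissue.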